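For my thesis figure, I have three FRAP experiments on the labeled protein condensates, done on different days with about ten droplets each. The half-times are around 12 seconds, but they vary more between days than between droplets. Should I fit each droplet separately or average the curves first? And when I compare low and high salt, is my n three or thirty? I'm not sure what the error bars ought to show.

Fit each droplet separately, average the half-times within each day, and use those daily means for the comparison. Your n is three per condition. Droplets from one day share a preparation, so counting them as thirty would overstate your precision, especially when most of the variation is between days.

Individual fits let you spot droplets that drifted or bleached badly, and averaging curves with different rates can make a single exponential look like two. Subtract background, correct for imaging bleaching with an unbleached droplet, and normalize to the prebleach intensity. Then fit the same model throughout, reporting both half-time and mobile fraction. If single curves are too noisy, fit each day's average curve instead.

For the figure, I would show the following:

- Plot every droplet's half-time as a small, pale point colored by day, with the three daily means as larger symbols on top. This is often called a SuperPlot.
- Draw the mean and SD of the three daily means, which shows how reproducible the experiment is. A 95% confidence interval on the salt effect is a useful addition in the text.
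- Add a panel of averaged recovery curves so readers can judge the shape and plateau.

If you measured both salts each day from the same preparation, connect the daily means with lines and use a paired t-test. I would run it on log half-times, which tests the fold change and cancels proportional day effects. If the salts were measured independently, use Welch's t-test on the daily means. Avoid rank tests, which cannot reach p < 0.05 with three replicates.

The legend could read, "Small points are droplets (about ten per experiment), large points are experiment means, and bars show mean ± SD of three independent experiments."

If the result is borderline, plan a few more days rather than more droplets. Keep bleach spot size, temperature and time since droplet formation fixed, since condensates often slow as they age.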